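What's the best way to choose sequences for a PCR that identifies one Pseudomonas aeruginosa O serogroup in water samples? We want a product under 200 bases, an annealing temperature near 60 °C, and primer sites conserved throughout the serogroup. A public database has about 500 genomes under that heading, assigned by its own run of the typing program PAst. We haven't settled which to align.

Your definition of "throughout the serogroup" would come from an automated assignment that you haven't reproduced. Assignments of that sort can differ between runs of one program in different hands, and the affected genomes may form a coherent group that passes for natural diversity.

If outsiders are filed among your 500, demanding conservation in all of them would discard the most specific sites and favour primers that also amplify the other serogroup. I'm extrapolating from Salmonella, where stored serovars can conflict with local calls for reasons not yet identified, so test whether it applies.

Run PAst on every genome yourself, without assuming that the database has done the equivalent. Sort mismatches by the serogroup you obtain, keeping partial loci and suspected mixtures apart. Add serologically confirmed references for each alternative, compare their O-antigen clusters, and build a tree from the genes they share. Then cluster the genomes by core allele profile and again by gene content. Look at the clusters themselves, because a label taken from the closest reference can conceal an antigen difference.

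Align the undisputed members, and hold back unresolved genomes. Where local calls, the tree and the clustering all reject the stored name, move that group into the set that your primers must not amplify.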